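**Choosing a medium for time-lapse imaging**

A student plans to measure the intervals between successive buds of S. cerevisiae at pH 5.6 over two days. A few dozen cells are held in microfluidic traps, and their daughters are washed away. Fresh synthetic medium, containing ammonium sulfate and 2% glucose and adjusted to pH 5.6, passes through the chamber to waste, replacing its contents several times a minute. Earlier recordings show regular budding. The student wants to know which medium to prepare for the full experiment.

A hasty assessment would conclude that these cells will spend their second day in strong acid, and would change their nitrogen source for no benefit. It would be treating the chamber as a batch culture.

In a batch culture, yeast releases protons as it assimilates ammonium, and these accumulate until the pH is around 3.5. When titration is impossible, the remedy is 2.5 g/L each of ammonium sulfate and urea, whose effects largely cancel, together with very dilute citrate-phosphate. That combination avoids the slow growth that urea alone can cause and the long lag caused by stronger buffer near neutrality.

Here, however, the liquid is replaced several times a minute. The little acid that a few dozen cells release leaves with the outflow, so the incoming medium sets their pH however long the recording lasts.

The student should therefore prepare the usual ammonium medium, adjust it to pH 5.6 and filter it. After the routine checks of reservoir pH and steady flow, imaging can proceed, and the budding intervals can be reported for that pH.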